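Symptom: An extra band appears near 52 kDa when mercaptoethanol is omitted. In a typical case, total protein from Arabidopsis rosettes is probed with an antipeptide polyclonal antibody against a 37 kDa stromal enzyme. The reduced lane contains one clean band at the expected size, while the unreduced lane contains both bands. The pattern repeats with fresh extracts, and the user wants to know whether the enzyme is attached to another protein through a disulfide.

Likely cause: Suspect the Rubisco large subunit (RbcL) first. This very abundant protein runs at about 50–55 kDa and can produce more nonspecific signal without reductant. Background can therefore vanish on reduction just as a real complex would, and it can do so reproducibly.

Work through these steps.

1. Prepare reduced and unreduced aliquots from a single extract. For conclusions about living leaves, first trap thiols by acid extraction and alkylation. Surviving this treatment does not identify a band.
2. Image a total protein stain of the membrane and overlay the antibody signal. Treat a band with the position and shape of RbcL as background until shown otherwise.
3. Run knockout extract without reductant beside the wild type. This is the most informative step, because a band that remains is off-target. If you have no knockout, test unreduced lanes with preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco and see whether the band fades.
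4. Compare the monomer between lanes. A strong new band with no monomer loss points toward background, although transfer and detection can differ between forms.
5. Look for real oxidation on the uncropped blot, including a long exposure. An internal disulfide usually gives a slightly faster monomer. Test whether darkness or infiltrated peroxide (about 50 mM for one hour) favors that form and whether 5–10 mM DTT favors the slower one. A variant lacking the cysteines should not shift.
6. Seek partners only after showing that the upper band contains the enzyme. Until then, report it as possible nonspecific RbcL detection, which does not rule out disulfides in the enzyme.

Limits: The evidence covers few antibodies and conditions, and the size, mechanism and source of the signal have not been firmly established. A real complex could also comigrate with RbcL, so rely on your own controls.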